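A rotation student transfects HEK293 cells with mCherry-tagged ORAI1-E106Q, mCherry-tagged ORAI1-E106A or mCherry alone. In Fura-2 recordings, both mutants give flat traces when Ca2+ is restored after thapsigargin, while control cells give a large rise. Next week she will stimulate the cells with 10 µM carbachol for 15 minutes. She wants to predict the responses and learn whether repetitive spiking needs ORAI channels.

Question 1. Should she expect both mutants to abolish oscillations?

No. Oscillations may persist at lower frequency or in fewer cells, and E106Q is likely to inhibit less than E106A. Cells lacking all three ORAI isoforms, by contrast, stop after a few spikes at most. The likely explanation is that the mutants leave influx below Fura-2's detection limit, which is enough to refill stores. A flat add-back cannot distinguish that trickle from zero. The influx is inferred rather than measured, and the outcome depends on the cell type: E106Q largely stops oscillations in HSG salivary cells.

Question 2. How can she establish whether entry is fully blocked?

She needs a zero-entry reference in the carbachol experiment itself. She should record controls, both mutants and either triple knockouts or Gd3+-treated cells side by side in 2 mM Ca2+. She should adjust carbachol so that most controls oscillate and compare mutants at similar mCherry brightness.

She should then apply 5 µM Gd3+ to the mutant cells. If their oscillations stop, residual entry was probably sustaining them. Triple knockouts should show no further inhibition. Adding thapsigargin after each agonist recording lets her relate a cell's spiking to its maximal entry. Wherever cells run down, she should repeat the run with 1 mM Gd3+, which blocks extrusion as well as entry. Restored oscillations indicate that release and reuptake still work.

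Question 3. What should she report?

For each coverslip, she should give the fractions that oscillate (repeated spikes returning to baseline), plateau (at least 25% of the initial peak for five minutes) or do not respond (at most one spike), along with frequency among oscillators. She needs all of these because lowering entry can convert plateaus into oscillations. Her conclusion should rest on how each mutant compares with zero entry. Surviving spikes alone show neither a failed construct nor independence from ORAI.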